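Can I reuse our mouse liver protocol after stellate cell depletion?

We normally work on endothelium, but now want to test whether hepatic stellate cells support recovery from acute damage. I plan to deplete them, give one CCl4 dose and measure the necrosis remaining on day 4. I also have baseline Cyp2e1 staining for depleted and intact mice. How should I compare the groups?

Most people would divide the remaining necrosis by the baseline Cyp2e1-positive area, treating that area as the original lesion. Unfortunately, stained cells do not necessarily die. Mice that lose endothelial Wls before a single dose can have no detectable injury while keeping several positive layers. That finding rests on few animals and does not transfer to every zonation defect. Endothelial Rspo3 deletion, for example, alters glutamine synthetase without reducing injury.

With stellate cells depleted, expect to lose roughly four fifths of the initial injury. A small day 4 lesion could therefore look like excellent recovery even if repair were slow.

Run a pilot in identically dosed depleted and intact mice, with vehicle groups for both. Take an early bleed, then measure ALT/AST and necrosis on day 2.

For recovery, borrow the order used for inducible Wls deletion, giving CCl4 first and starting your manipulation afterwards. Check that depletion acts quickly enough, and confirm similar enzyme rises and early histology. If the groups start with unequal damage, you cannot assign the later difference solely to repair.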